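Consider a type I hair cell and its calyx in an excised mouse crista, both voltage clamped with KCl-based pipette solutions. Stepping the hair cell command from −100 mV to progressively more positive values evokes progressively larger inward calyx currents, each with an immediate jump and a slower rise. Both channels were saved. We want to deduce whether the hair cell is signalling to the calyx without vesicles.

First confirm that those same sweeps, before leak subtraction, show presynaptic membrane capacity transients and voltage-gated currents. The reason follows from the circuit. An intact cell passes I = C·dV/dt + Ichannels + Ileak. Losing the seal leaves I = V/R, so +100 mV across 10 MΩ drives 10 nA, expelling pipette K+ onto the calyx. The response is therefore graded and time-locked even without transmission. Because the calyx is then driven directly, expect symmetric on/off jumps and a time constant matching its own +10 mV step response. Exclude sweeps lacking the presynaptic membrane signatures.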